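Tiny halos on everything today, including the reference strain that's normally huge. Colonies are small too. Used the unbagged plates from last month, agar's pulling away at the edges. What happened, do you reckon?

Your plates have almost certainly dried out. Agar pulling from the edges means substantial water loss, which limits both colony growth and surfactant spreading. With the reference affected too, I wouldn't score anything from today.

- Pour fresh plates at a consistent volume, about 25 mL per 90 mm dish, and dry them only until the surface moisture is gone.
- Repeat from fresh cultures with your usual incubation, spotting the reference on one old plate as well. A big halo on only the fresh agar confirms that the plates were the problem.
- Bag the spares and store them inverted at 4 °C, letting them warm up before use.

If colonies are still small on fresh plates, check the incubator temperature and medium recipe. If growth recovers but halos don't, check the oil and how it's being applied, then restreak the reference from the freezer.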